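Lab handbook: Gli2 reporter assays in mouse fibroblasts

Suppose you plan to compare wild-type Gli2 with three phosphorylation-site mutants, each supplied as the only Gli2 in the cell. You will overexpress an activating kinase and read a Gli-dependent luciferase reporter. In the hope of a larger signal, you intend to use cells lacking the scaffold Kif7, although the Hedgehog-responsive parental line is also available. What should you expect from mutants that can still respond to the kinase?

Expect that a responsive mutant might stay flat or fall. In fly wing disc clones lacking Cos2, the Kif7 counterpart, overexpressed membrane-tethered Fused can stimulate wild-type Ci while leaving responsive site variants unchanged or less active. The cause of the decrease is unknown. In mouse cells this is only a risk, so check for it without predicting it.

1. Measure every mutant with kinase and with empty vector in the knockout cells. Divide the first reading by the second, because each mutant has its own baseline.
2. Include wild-type Gli2 in every run to show that stimulation worked.
3. Repeat both conditions in the parental line. This matters most, since removing a scaffold can change the signalling route as well as the baseline.
4. Stimulate parental cells with Hedgehog, with and without the endogenous kinase's activity. This tests normal signalling, as the anterior-posterior border does in flies.
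5. Measure Gli2 protein to separate lower activity from lower abundance.

If wild type and mutant both rise in the knockout, use it. If only wild type rises, judge the mutant with Kif7 present.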